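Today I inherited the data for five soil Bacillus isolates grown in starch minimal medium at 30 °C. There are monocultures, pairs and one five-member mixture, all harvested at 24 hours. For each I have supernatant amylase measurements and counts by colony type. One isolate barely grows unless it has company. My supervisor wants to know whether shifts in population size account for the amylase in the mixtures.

Most people would start by multiplying monoculture amylase per cell by the mixed counts. But if output plateaus, halving a population barely changes its enzyme, and I would mistake a losing competitor for a stimulated one. The rescued isolate could look falsely repressed.

I therefore need density curves for all five. After confirming that supernatant rates add, I will grow each alone across its solo and mixed densities, with identical starch and a 24-hour harvest. The weak isolate gets partners' spent medium, starting at 1:40 to 1:10, ultrafiltered at 30 kDa if the amylases exceed 50 kDa. Filtrates must be inactive, and different donors must give the same curve.

I will test V(n) = un/(K + n), with plateau u and half-saturation density K, against proportionality, since my isolates may not saturate. The curves summed at mixed counts give P, and at solo counts give S. The plain sum of measured monocultures checks S and remains my benchmark.

My supervisor gets two numbers with propagated errors: P − S for population shifts, and observed minus P for apparent secretion change, which includes any miscalibration.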